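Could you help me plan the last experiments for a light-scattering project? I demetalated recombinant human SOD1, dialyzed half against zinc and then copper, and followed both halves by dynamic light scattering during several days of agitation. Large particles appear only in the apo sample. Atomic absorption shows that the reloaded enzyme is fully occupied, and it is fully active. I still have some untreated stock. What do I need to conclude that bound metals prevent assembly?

You need to show that reloading changed only the metals. Copper can irreversibly oxidize free cysteines while leaving occupancy and activity intact, and reloaded SOD1 can resist aggregation even where cell-metalated protein aggregates. Oxidation is an unproven cause of that resistance, but the ambiguity affects any detector.

Make your untreated stock a third arm, and measure its metals, since copper is often low.

Count thiols in all three preparations. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS at pH 7 and 37 °C for three hours, then run SDS-PAGE. Fewer upward shifts than in the stock indicate lost thiols. Follow up any loss by looking for +32 or +48 Da in the intact mass, and by relabeling after reduction and reductant removal.

Next, shake stock and reloaded protein with a Teflon bead at 37 °C in 0.1 M TCEP at pH 7, allowing for a lag of 10 to 35 hours. Also strip the reloaded protein and see whether particles return.

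Credit the metals if thiols survive and inhibition reverses. Otherwise, compare stock with apo-protein and report the actual occupancy.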